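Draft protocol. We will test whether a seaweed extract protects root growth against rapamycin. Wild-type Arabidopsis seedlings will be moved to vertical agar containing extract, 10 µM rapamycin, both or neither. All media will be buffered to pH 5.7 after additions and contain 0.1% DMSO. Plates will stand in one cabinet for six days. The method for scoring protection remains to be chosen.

Comments. An extract might be suspected of shifting the pH, but your buffering covers that. More important is that a challenge given once is expected to last all week. If it lapses unaided, late observations have little left to reveal. Small clots delivered to a rat's brain block vessels, yet can clear within a day by an unknown route, leaving nothing to count.

Your challenge can disappear too: roots on this dose can resume normal growth within one or two days, possibly because rapamycin precipitates. With nothing to protect against thereafter, a useful extract could look ineffective in six-day totals. Please add these steps.

1. Mark every tip at transfer and each 24 hours afterwards.
2. Divide daily growth on rapamycin by the same day's growth on solvent. Likewise, divide growth on both additives by growth on extract alone.
3. Identify, preferably in a pilot, the days when rapamycin alone still inhibits.
4. Score protection by comparing the two ratios over those days, probably the first two.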